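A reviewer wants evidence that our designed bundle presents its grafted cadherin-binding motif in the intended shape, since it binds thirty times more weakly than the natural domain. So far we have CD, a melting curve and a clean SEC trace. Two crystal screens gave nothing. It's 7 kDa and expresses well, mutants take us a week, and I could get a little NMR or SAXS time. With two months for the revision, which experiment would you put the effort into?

I would put the effort into NMR, aiming for backbone assignments and a chemical shift analysis of the motif. A well-behaved 7 kDa protein is an ideal subject, and this gives residue-level evidence about shape. SAXS cannot resolve the motif, and mutants only test it indirectly.

- In the first two weeks, make nitrogen-15 labeled protein and record an HSQC at about 0.5 mM, pH 6 to 6.5 and 25 °C. Sharp, dispersed peaks in roughly the expected number are your signal to proceed. Order the carbon-13 glucose and book the time now.
- In weeks three to five, make a doubly labeled sample and collect HNCACB, CBCA(CO)NH and HNCO spectra, which should take two to four days. Use TALOS-N to compare the motif's backbone angles with your design and the natural domain.
- With any remaining time, record a heteronuclear NOE experiment to see whether the motif is mobile, and a nitrogen-edited NOESY to check local contacts. Amide residual dipolar couplings are a useful addition if the motif spans two helices, since CD, melts, SEC and backbone shifts can all miss splaying.

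Alongside this, make four to six mutants, covering three or four predicted contacts and a control on the opposite face. Check their folding by CD, measure binding, and test competition with the natural domain, keeping calcium present for the cadherin. If the same substitutions weaken both proteins, that supports a shared binding mode.

Also mutate, in the natural domain, any contacts your graft omits. If a gap in affinity remains, try three single interhelical disulfides, two near the motif and one joining the far ends of its helices, where a tie may also reposition it. Tighter binding by an oxidized monomer would suggest that the parent's helices shift or splay, while no gain is inconclusive.

If the HSQC is poor, try a different temperature, pH or salt concentration for a few days, then make the mutant comparison your main evidence and soften the structural claim. Missing peaks confined to the motif would themselves suggest conformational exchange.

In your response, point out that thirtyfold is only about 2 kcal/mol, which a few missing peripheral contacts or modest flexibility could explain even with the correct local shape. Describe the result as the conformation of the free protein, and don't promise a full structure within two months.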